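Culturing plant tissue with Agrobacterium is intended to deliver new genes. Two or three days are customary, but Impatiens bud clusters yield almost nothing on that schedule. Given about six days, they transform well, for reasons that remain unknown.

Enzymes that burst bacteria are ranked by how they clear a cloudy suspension. Some weakened variants do little for an hour and then work rapidly, so a run suited to the normal enzyme records them as dead. Both tests end before a capable subject has responded.

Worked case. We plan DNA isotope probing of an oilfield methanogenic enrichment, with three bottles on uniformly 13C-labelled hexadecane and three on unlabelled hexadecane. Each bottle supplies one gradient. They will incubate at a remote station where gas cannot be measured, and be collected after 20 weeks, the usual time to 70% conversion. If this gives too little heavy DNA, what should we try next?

Before adding more substrate or changing the extraction, ask where the deadline came from. Whenever it was established under other conditions, a delayed response can pass for failure. Our 20 weeks is the customary co-culture or the short enzyme run, and the labelled bottles may be the slow starters. We risk abandoning a culture that would have labelled well.

Methanogenic cultures can indeed start many weeks late on fully labelled hexadecane. This is unexplained, and much larger than the ordinary isotope effect would suggest. Unlike the enzyme assay, our experiment cannot be watched continuously, so we must bracket the likely timing.

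In the repeat, give up same-day replication. Collect controls at 18, 20 and 23 weeks, and labelled bottles at 21, 28 and 34 weeks. These dates are planning judgements, with the first labelled bottle covering the possibility of no delay. Measure residual hexadecane in each before extracting DNA, and seek heavy-fraction enrichment against the control nearest in conversion.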